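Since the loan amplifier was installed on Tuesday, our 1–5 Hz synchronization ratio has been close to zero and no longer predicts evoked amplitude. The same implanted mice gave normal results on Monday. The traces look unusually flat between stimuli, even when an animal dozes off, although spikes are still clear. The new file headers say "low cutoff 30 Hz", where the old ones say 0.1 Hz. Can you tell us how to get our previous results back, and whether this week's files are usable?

The loan amplifier's 30 Hz high-pass filter is removing the 1 to 5 Hz activity your ratio measures. That explains the flat traces, while spikes survive because they are much faster. Set the low cutoff back to 0.1 Hz, match the other settings to Monday's header, and save the configuration. Record a few minutes from a drowsy mouse and check that both the header and the slow waves are back to normal. If the cutoff is fixed, you need a wideband output or another amplifier.

Before writing off this week's files, check whether the filter was applied in hardware or software, and whether an unfiltered stream was also saved. If one was, rerun your analysis on it.

Otherwise, treat the ratio as lost for those sessions. Inverse filtering is unlikely to be trustworthy, because it amplifies noise along with whatever slow signal remains. The evoked potentials will also have altered amplitudes and shapes, so do not pool them with earlier recordings. Passing the older data through an equivalent filter allows a limited comparison of the fast components.

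Spike times and firing rates should still be usable, and slow fluctuations in pooled multiunit firing can provide a substitute measure of synchronization, which you can validate against Monday's data. Repeat any sessions needed for the original analysis, since the implants are very likely fine.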